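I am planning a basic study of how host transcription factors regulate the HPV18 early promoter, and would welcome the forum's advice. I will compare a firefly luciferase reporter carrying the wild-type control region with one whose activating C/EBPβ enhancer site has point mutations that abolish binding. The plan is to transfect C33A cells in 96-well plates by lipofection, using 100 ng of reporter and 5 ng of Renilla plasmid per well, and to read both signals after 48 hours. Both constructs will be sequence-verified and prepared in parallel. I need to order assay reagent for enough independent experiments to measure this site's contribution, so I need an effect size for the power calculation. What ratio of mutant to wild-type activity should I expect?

The tempting figure is about 0.5, since removing an activator from an enhancer often costs a sizeable share of its output. But a binding-site mutation can only remove what the bound factor was contributing, so that guess requires C/EBPβ to be present and working in your cells.

Most technical explanations for a misleading ratio are covered. Sequencing and parallel preparation guard against construct differences, and Renilla corrects for delivery. Mutations can disturb an overlapping site, but that would not give you a predictable effect to plan around.

The host is harder to dismiss. C33A is convenient because it is cervical and HPV-negative, but neither property makes it equivalent to HeLa, where the HPV18 control region is strongly active. My understanding is that C33A has little endogenous C/EBPβ, although I cannot vouch for your stock. It is also deficient in the SWI/SNF remodelling activity that C/EBPβ uses at some promoters, though this may matter less on a plasmid. Your plan supplies no extra factor, so the wild-type site may already be largely idle.

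Could a healthy wild-type signal rule that out? It could not, because other factors, including Sp1 and NF1, can support transcription. You could therefore obtain bright, reproducible readings from both constructs, and further replicates would merely sharpen a result that says little about what the site can do.

I would expect a mutant to wild-type ratio near 1, plausibly 0.8 to 1.1. I am moderately confident of a small or absent effect, though results in C33A differ between laboratories, and the range is a judgement that should not go into a power calculation.

Order only enough reagent for a pilot of three independent transfections, running both constructs in C33A and HeLa, and blot both lines for the activating C/EBPβ isoforms. Then size the main experiment in the line where the factor is present and the site responds, using the pilot's variation in log ratios and the smallest reduction you would consider meaningful.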